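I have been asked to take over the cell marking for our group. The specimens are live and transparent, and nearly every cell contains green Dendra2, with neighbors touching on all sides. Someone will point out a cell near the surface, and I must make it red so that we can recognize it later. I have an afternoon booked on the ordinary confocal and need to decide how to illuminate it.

My instinct is 405 nm, but that converts along the whole light cone, including cells over and under mine. I need primed conversion, which requires blue and red light together and concentrates near their shared focus. With an NA 1.30 objective, I don't need beam-separating hardware. I'll scan inside the soma at top speed with 473 nm at 2–4 µW and, simultaneously, 635 nm about 500 times stronger. Within 50 µm of the coverslip, I expect a zone roughly 4–8 µm thick. That estimate comes from gels, so I'll inspect side views.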